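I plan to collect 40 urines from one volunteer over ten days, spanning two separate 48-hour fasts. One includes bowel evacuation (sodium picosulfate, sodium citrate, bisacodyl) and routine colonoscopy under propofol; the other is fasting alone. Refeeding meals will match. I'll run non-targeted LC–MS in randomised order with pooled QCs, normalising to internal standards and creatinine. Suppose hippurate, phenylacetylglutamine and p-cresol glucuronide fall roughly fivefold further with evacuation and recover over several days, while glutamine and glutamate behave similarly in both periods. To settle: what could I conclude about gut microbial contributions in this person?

These three compounds are made jointly by microbes and host. Gut bacteria generate benzoate, phenylacetate and p-cresol, which the host conjugates with glycine, glutamine and glucuronic acid, respectively. Evacuation removes both bacteria and the colonic material they ferment. The fasting-only period accounts for food withdrawal, and matched meals make the recoveries comparable.

Propofol is also confined to the evacuation period, so could it explain the difference? It would have to suppress three different conjugation routes, or their excretion, about fivefold for days. A brief sedative dose is rapidly cleared, with most of its metabolites excreted in roughly a day. Those metabolites could suppress coeluting signals in the first samples after the procedure, but that would not plausibly lower three distinct compounds with a recovery lasting several days. The similar glutamine and glutamate traces also argue against a general renal or normalisation effect. Propofol is not a credible explanation for this pattern.

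I could conclude that, in this person, urinary hippurate, phenylacetylglutamine and p-cresol glucuronide depend substantially on gut microbial activity, meaning the bacteria together with their luminal substrates. A fivefold further fall corresponds to losing roughly 80% of the level that remains during fasting alone, and the gradual return fits the restoration of colonic fermentation. Glutamine and glutamate show no comparable dependence and behave as metabolites whose levels are mainly set by the host.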